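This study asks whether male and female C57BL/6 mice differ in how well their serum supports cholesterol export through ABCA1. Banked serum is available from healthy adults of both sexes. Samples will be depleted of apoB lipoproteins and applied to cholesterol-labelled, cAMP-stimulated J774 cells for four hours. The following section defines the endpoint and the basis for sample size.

Simply comparing stimulated totals would credit ABCA1 with efflux that is roughly nine-tenths due to other routes. Unlike human serum, mouse serum should yield only about 1 ABCA1-dependent percentage point (range 0-2) out of 10-12%. We will therefore assay every sample on stimulated and unstimulated cells, in triplicate or more, and use the difference in blank-corrected efflux as the endpoint, negatives included. Because support for that range is slim, a pilot will check it and determine the wells and animals needed to resolve a sex difference under 1 point.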